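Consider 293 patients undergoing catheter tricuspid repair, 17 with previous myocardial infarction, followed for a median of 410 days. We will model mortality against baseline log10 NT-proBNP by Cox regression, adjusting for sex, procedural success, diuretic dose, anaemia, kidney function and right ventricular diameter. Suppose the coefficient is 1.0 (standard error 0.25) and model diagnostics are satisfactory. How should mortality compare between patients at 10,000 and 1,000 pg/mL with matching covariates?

Let's start with what the marker responds to. NT-proBNP is released when myocardium is stretched, on either side of the heart, and its concentration also rises when renal clearance falls. A high value could therefore reflect poor kidneys as well as cardiac strain. We have adjusted for kidney function, along with right ventricular size and diuretic dose, so residual renal effects would have to be very strong to generate a coefficient of 1.0. That seems unlikely.

What else could give the same signal? Previous infarction could raise both the marker and mortality, but it affects only 17 of 293 patients, about 6%. That small group would need extreme values and a large excess of deaths to carry the slope, which is hard to square with satisfactory diagnostics. Age, atrial fibrillation and left ventricular dysfunction may contribute more, while obesity lowers the marker and could blur the relationship. These affect why NT-proBNP predicts death, but we are only comparing patients matched on the listed covariates, and that comparison remains valid.

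If the marker carried no further prognostic information, we would expect a coefficient near zero, usually within about 0.5 either way. Ours is four standard errors from zero. Going from 1,000 to 10,000 pg/mL moves log10 NT-proBNP from 3 to 4, exactly one unit, and both concentrations are plausible in this population. We therefore exponentiate 1.0 for the hazard ratio and 1.0 ± 0.49 for its interval.

We expect the patient at 10,000 pg/mL to have about 2.7 times the mortality hazard, with a 95% confidence interval of about 1.7 to 4.4, over the observed follow-up. Absolute mortality depends on baseline risk: if it were 10% at one year for the lower patient, it would be about 25% for the higher one.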